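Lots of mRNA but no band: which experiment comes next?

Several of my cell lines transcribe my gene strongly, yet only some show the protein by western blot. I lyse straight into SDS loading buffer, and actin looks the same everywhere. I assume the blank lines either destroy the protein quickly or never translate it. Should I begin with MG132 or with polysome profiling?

Before either, check whether 300 mM NaCl in the lysis buffer reveals a band. Direct SDS lysis does not guarantee full recovery, whatever actin looks like. Your blank lines may contain a little protein, and MG132 could raise it without ever lifting it above the detection limit.

Prepare your 4% SDS sample buffer twice, replacing 0.6 mL of water per 10 mL with 5 M NaCl in one batch. Don't substitute KCl, because it precipitates SDS. Take two equal, washed pellets from every line, including a positive one, and lyse one in each batch. Keep sonication and heating the same, load equal cell equivalents on one gel, and compare unsaturated bands normalized to actin.

A repeatable gain means you should switch every sample to salt and verify the band by knockdown. If the protein is still scarce for its mRNA, do MG132 and a cycloheximide chase in that buffer. Without a gain, stay with your original recipe and call the protein undetectable under the conditions tested.

Support for this is limited to RGC-32, so there is no typical improvement to expect.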